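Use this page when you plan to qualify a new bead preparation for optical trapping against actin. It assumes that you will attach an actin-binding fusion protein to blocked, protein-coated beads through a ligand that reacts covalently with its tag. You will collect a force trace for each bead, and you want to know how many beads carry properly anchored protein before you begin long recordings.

A bead that binds is not necessarily a bead with anchored protein. With an ezrin fusion on blocked, BSA-coated silica, a single event can occur without any ligand. The observation was informal, its cause is unsettled, and other materials may differ, so check each new system.

1. Split the beads before coating, and leave the ligand out of one half. For EDC/sulfo-NHS-activated carboxyl silica, 9 mg/ml beads with 17 μM ligand-bearing or control BSA works. Parallel handling makes the ligand the only difference.

2. Block both halves, add the full fusion protein to both, and wash them alike. This is the essential step. Adsorbed active protein cannot show up in a control that received only the tag or no fusion.

3. Test about 50 to 100 beads from each half, keeping every record. A handful could easily miss an occasional background event.

4. After a bead first binds, carry on for about ten times the usual gap seen on repeating beads. In a short test, even a well-anchored molecule may bind only once.

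5. Log single-event beads in their own column, and calculate results with and without them. Dropping them has not been shown to improve counts or lifetimes, so readers need both versions.

6. Consider whether repetition is needed for your purpose. If the first pull changes the molecule irreversibly, analyze single events and establish specificity another way, such as by an unfolding fingerprint. For a conservative occupancy estimate, include every binder, since that only raises the estimated risk of multiple molecules.

7. Otherwise, let the comparison decide. When the ligand-free half binds repeatedly, go back to washing or blocking, because those beads would pass a repeat test. When single events are common in the coupled half alone, look into slow rebinding or pulling damage before discarding them. When the control is silent and singles are rare, count as usual and give an upper bound on background. When the control binds once and coupled beads readily rebind, call a bead active only after its second event.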